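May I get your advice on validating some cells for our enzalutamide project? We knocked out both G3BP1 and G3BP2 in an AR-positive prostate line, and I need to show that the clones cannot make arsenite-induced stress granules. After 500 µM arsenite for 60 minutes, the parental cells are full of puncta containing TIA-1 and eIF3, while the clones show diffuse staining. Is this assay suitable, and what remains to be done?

A hasty verdict could mistake lost staining for lost granules if G3BP1 were the marker, but your TIA-1 and eIF3 stains avoid that error. Your assay is suitable.

High-dose arsenite misleads when the target merely supports assembly. AR knockdown, for example, causes a brief delay that is visible with enzalutamide plus about 20 µM arsenite and disappears above roughly 100 µM. You removed G3BP1 and G3BP2, which together are essential nucleators of arsenite-induced granules. Strong arsenite does not bypass them, so the conventional dose is an appropriately demanding test.

Keep 500 µM for 60 minutes. Run parental cells and independent clones side by side, each with untreated wells, and score the percentage of granule-positive cells blind across separate experiments. Confirm the absence of both proteins by immunoblot, and check that arsenite still raises eIF2α phosphorylation, which shows that the clones sense the stress. Finally, restore G3BP1 at about its normal level and check that granules return. If those controls hold, report the clones as deficient in arsenite-induced granule assembly.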